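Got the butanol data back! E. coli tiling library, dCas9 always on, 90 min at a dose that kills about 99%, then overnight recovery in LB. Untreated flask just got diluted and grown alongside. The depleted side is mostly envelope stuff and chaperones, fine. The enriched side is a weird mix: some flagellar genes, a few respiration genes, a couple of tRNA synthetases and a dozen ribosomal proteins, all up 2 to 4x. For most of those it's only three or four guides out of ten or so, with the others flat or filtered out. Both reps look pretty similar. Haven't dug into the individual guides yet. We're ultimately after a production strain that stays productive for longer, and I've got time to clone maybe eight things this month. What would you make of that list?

I'd read most of that enriched list as slow growers surviving an acute kill, which is a poor guide to staying productive. Knocking down ribosomal proteins, synthetases or respiration can protect cells from many stresses while costing you output. The flagellar genes are the most attractive, since flagella are expensive and unnecessary in a stirred tank.

Three or four guides out of ten isn't alarming. With dCas9 always on, strong guides against essential genes were probably lost before treatment. I'd expect your ribosomal hits, and perhaps the synthetases, to come from template-strand guides, which repress mildly enough to persist but still affect such dosage-sensitive genes. Flagellar hits should come from the strong, coding-strand guides, with the template-strand ones flat.

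Your arms also aren't matched. Depending on the dilution, they went through different numbers of doublings, and sick strains look enriched if the treated arm did fewer. Regrowing from a 99% kill takes about seven doublings, so compare that with your control dilution.

Before cloning, spend an afternoon on the guides. Score each strand separately against non-targeting or neutral intergenic guides, and see whether template-strand ribosomal guides rise as a class. Plot butanol enrichment against untreated fitness, using the starting sample or plasmid pool as the reference. Genes that survive better than their growth defect predicts are the ones you want. Check that their active guides have decent counts and make sense by position and the strand patterns above. Also look for shared PAM-proximal five-base seeds across unrelated genes, because some seeds are toxic at high dCas9 levels and could produce just this sort of reproducible mixture.

Assuming they pass, I'd spend two slots on deletions of flhDC and your best other flagellar hit, four on two guides each for the best two genes with little growth cost, one on a ribosomal guide as a slow growth benchmark, and one on a non-targeting control. Reuse an enriched ribosomal guide, since a strong redesign may not grow, and check by colony counts whether it really protects against butanol. Check your parent's motility first, because flagellar hits are suspect if it doesn't express those genes.

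Test them in the producer if you can, following titer, production rate and viability for 48 to 72 hours. If none helps, rescreen with inducible dCas9 under prolonged, production-level butanol, with matched generations, inducing after the biomass has built up.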